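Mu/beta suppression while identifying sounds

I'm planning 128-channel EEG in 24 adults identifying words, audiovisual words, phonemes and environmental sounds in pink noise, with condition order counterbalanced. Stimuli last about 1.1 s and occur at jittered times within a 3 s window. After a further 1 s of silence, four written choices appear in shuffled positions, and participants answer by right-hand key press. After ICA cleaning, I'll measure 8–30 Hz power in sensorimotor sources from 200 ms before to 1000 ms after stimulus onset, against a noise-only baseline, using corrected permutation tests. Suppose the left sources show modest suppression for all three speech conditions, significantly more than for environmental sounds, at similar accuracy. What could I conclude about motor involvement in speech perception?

My first concern is the right-hand key press, since preparing it suppresses left mu/beta power. My window ends about 0.1 s before the sound does, so at least 1.1 s before the choices appear, and probably about 2 s or more before the press. Shuffled positions prevent me from attributing it to selection of a particular key. General readiness could begin that early, but every condition requires the same response. To create my contrast, readiness would have to be consistently greater for all three speech conditions, which seems unlikely with matched timing and similar accuracy.

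I also wonder about spread from neighbouring sources. EEG localisation blurs over a few centimetres, so temporal alpha suppression could contribute, as could visual alpha in the audiovisual condition. Vision cannot explain the two auditory-only speech conditions, however. Temporal leakage would need to dominate the sensorimotor estimate, which is unlikely if the sources have central topographies and both mu and beta peaks.

Finally, silent rehearsal could start within a few hundred milliseconds of recognition. It may contribute late in the window, although environmental sounds also invite naming before written choices, which narrows that difference.

I could reasonably conclude that left sensorimotor cortex is modestly more engaged while identifying speech in noise than while identifying environmental sounds, and that key-press preparation is an unlikely explanation. That supports motor involvement during this speech task. It would not show that the activity is necessary for perception or improves it, which would require a perturbation such as TMS.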